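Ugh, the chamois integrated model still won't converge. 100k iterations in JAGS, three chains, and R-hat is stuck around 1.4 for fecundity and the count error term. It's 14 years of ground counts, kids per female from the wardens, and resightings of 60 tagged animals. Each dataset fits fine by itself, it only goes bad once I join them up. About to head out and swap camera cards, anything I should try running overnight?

Run the three pairwise combinations of datasets tonight. Most likely the counts imply different growth from the kid ratios and survival, so the chains trade fecundity against count error.

1. Check the bookkeeping before you go. Kids should be halved once in a female-only model, and summer ratios already include early kid deaths. The wardens' females may include yearlings of both sexes, even with a separate yearling column. If yearling counts look too low, pool all yearlings into the denominator and model the ratio as total kids / (adult females + 2 × yearling females). The 2 restores yearling males, assuming wardens encounter both sexes equally.
2. Launch the pairs in parallel, saving each chain. If only counts plus kid ratios fails, look there. If all pairs converge, compare fecundity from counts plus resightings with the wardens' figure, since a conflict may need all three datasets to show.
3. Run a full model with an informative prior on count error, ideally from repeat counts. Otherwise, try a log-scale SD centered near 0.15 with little weight near zero, where chains often stick. If no kids were tagged, give first-year survival an informative prior too, as it trades off with fecundity.
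4. With a spare core, run the original for 300,000 iterations, starting near the separate estimates and observed counts.

Tomorrow, look at the traces. Chains sitting at different levels suggest competing solutions, so try a bias term on the kid ratios or variable count detection. Chains wandering slowly across each other suggest poor mixing or weak identification, for which I'd keep the informative priors, check their influence and try block sampling in NIMBLE.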